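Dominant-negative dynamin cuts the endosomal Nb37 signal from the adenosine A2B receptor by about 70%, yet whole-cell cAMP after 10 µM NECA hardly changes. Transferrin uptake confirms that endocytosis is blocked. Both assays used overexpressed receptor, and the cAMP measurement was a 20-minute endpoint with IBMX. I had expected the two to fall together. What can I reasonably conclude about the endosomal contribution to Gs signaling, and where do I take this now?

You can conclude that much of the endosomal Nb37 signal depends on dynamin-mediated endocytosis, and that this portion is not needed for near-maximal cAMP accumulation under your conditions. You cannot yet call it Gs. Nb37 also responds to Gq/11 activation, which can account for most of its endosomal signal with overexpressed A2B in HEK293 cells, so losing that signal need not lower cAMP.

First, repeat the Nb37 assay with and without dominant-negative dynamin, pretreating for 30 minutes with the Gq/11 inhibitor YM-254890 (1 µM, kept present throughout) or matched DMSO. Normalize each to its own baseline and vehicle. The response that survives the inhibitor estimates Gs, though crosstalk can make the split inexact.

Your cAMP assay may also be saturated. With overexpressed receptor and 10 µM NECA, surface receptors alone may drive cyclase maximally, while 20 minutes with IBMX obscures differences in timing and location. IBMX is also an adenosine receptor antagonist. The next possibility is compensation, since blocking endocytosis leaves more receptor at the surface. Finally, the endosomal pool may make little of the total cAMP while still mattering locally.

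I would next run a NECA concentration series, from about 1 nM to 30 µM, with and without dominant-negative dynamin, using a live-cell cAMP sensor and no IBMX. Use five- to tenfold less receptor DNA, read for 45 to 60 minutes, and include forskolin to check sensor headroom. If you need a phosphodiesterase inhibitor, use the nonxanthine rolipram. Cotransfect the sensor with dynamin and include a condition without added receptor, because HEK293 cells, if you use them, have endogenous A2B receptors, and untransfected cells can dilute the effect in a lysate assay.

A loss of cAMP at submaximal NECA or low expression would point to saturation in the original assay, and a selective loss of the late phase would support a sustained endosomal contribution. Measure surface receptor and plasma membrane Nb37 (again with YM-254890) in parallel, since increases would suggest compensation. Washing out NECA after 10 minutes and following the decay can also expose a persistent internal component.

If cAMP still does not change, look at nuclear PKA activity or a CREB target such as PCK1 or NR4A1 after one to two hours, as these can be more sensitive to location. Confirm any effect with an independent block, such as clathrin knockdown. If those also hold steady, a small endosomal contribution is a reasonable conclusion.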